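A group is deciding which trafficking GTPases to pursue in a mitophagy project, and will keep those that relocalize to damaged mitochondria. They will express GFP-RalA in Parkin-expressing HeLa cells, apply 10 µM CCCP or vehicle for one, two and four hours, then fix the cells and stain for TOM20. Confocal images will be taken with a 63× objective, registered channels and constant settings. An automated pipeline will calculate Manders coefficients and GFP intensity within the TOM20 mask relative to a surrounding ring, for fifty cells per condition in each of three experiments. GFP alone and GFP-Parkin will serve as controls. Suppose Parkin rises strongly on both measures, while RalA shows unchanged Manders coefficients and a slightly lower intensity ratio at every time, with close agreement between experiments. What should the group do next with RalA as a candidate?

Parkin's response tells me that the CCCP worked and that the pipeline detects a protein coating the outer membrane. With registered channels and three experiments in close agreement, I doubt that misalignment or noise explains RalA's behavior. A brief visit between time points is possible, but it would not explain a ratio that is lower every time.

Why would that ratio fall? Either the mask lost GFP or the ring gained it. Parkin moves from the cytosol directly onto the mitochondrial surface, within nanometers of TOM20. RalA is anchored by a lipid to the plasma membrane and endosomes, so it could arrive on vesicles that stop beside the mitochondria. The objective resolves about 250 nm, and an endosome 500 nm across, touching a mitochondrion, would put most of its light outside the mask and into the ring. As Parkin drives the mitochondria into tight clusters, such vesicles could be confined further to the edges.

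That movement could look very modest in these measurements. If mask and ring both start at 100 units, and arriving vesicles add 5 to the mask and 15 to the ring, the ratio falls to 0.91. Meanwhile, most of the overexpressed RalA would remain elsewhere in the cell, so the Manders coefficients might barely move. The group would discard a protein that had relocalized, and every repeat would reproduce the mistake.

I cannot tell whether that happened. Clustering also carries mitochondria toward the perinuclear region, where endosomes already gather, and this could brighten the ring without any RalA moving. Recruitment should produce a growing concentration of RalA that follows mitochondrial edges, including those away from the nucleus, and the images needed to look for it already exist.

I would keep RalA provisionally and reexamine those images, plotting GFP intensity against distance from the TOM20 boundary, normalized to each cell's mean and compared with vehicle and GFP alone. A treatment-dependent peak just outside the boundary would justify pursuing RalA. Without one, I would drop it.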